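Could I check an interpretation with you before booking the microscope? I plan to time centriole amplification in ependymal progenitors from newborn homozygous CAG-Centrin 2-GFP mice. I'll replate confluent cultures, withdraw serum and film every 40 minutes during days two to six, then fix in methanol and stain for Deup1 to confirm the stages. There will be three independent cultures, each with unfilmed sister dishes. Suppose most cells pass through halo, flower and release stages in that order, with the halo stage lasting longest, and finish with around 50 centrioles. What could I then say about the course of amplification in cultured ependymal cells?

The signal begins as Centrin 2-GFP made throughout the cell. Some remains cytoplasmic, while some enters parental centrioles and the distal lumen of new procentrioles. Excess tagged protein could conceivably disturb assembly or collect in aggregates that are counted as centrioles. To change the interpretation, however, it would have to create or reorder whole stages, or add many false spots. Centrin 2-GFP is generally well tolerated, including in mice that form functional multiciliated epithelia, and around 50 centrioles is within the normal ependymal range. Aggregates would also be unlikely to form flowers around Deup1-positive cores and then separate in a coordinated release.

Once incorporated, the label follows procentrioles from unresolved halos to flowers and individual centrioles. Assembly before detectable centrin recruitment is missed, and crowding can hide a few final spots. Forty-minute sampling adequately resolves stages lasting hours, provided durations come from cells whose transitions were captured. Illumination could delay progression, but substantial damage would appear as different stage frequencies or counts in the unfilmed sisters. Methanol then removes much of the soluble label while retaining centrioles and deuterosomes, allowing Deup1 staining to check the stage each cell had reached at fixation.

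The result would support the conclusion that these cultured ependymal cells amplify centrioles through an ordered halo, flower and release sequence, with the halo the longest visible stage and a final yield of about 50. Because individual cells are followed, that order is directly observed. The plan is sound, and the microscope can be booked.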